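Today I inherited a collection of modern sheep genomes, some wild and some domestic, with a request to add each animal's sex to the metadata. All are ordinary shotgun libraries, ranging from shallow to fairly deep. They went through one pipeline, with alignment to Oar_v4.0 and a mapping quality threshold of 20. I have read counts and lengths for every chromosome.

My first instinct is to expect relative X coverage of 1.0 in females and 0.5 in males. On this reference, though, both run low, females by about a quarter, however good the DNA. Borrowing the human female threshold of 0.80 would strand ordinary ewes as unknowns, so the boundaries must come from the animals themselves.

I'll calculate reads per base for every chromosome and form the 26 X-to-autosome ratios. Their average is Rx, with standard error SE = SD/√26. Once a histogram shows two distinct peaks, I'll find their centres by two-cluster k-means, check that one is nearly twice the other, and set a pair of boundaries between them.

For this assembly, I'll begin with XX when Rx − 1.96 × SE exceeds 0.65 and XY when Rx + 1.96 × SE is under 0.50. Anything else stays unassigned. These values are provisional, so I'll compare the calls with whatever sexes the collectors recorded. An animal sitting snugly in the upper peak gives me no reason to suspect contamination.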